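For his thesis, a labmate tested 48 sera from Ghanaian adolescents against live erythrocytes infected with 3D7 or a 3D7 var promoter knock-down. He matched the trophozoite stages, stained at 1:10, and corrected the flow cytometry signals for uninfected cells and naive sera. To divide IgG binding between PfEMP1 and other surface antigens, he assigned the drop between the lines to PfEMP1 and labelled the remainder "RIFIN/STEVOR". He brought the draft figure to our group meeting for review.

The baseline here is a promoter knock-down, and such cells probably still carry some PfEMP1. His remainder could consequently be about twofold too large.

Ideally, he would substitute a 3D7 SBP1 knockout. Without one, he should restain both lines after 15 minutes at 37 °C in PBS containing either no enzyme or 10 µg/mL TPCK-treated trypsin, followed by inhibitor and a wash. Trypsin may sound too indiscriminate, but its reach depends on concentration. PfEMP1 generally goes at this dose, while RIFINs reportedly persist and are cleaved at 1 mg/mL.

Using his existing background corrections, he should plot **(P − T)/P for PfEMP1 and T/P for the remainder**, where P is mock parental and T is treated knock-down or untreated knockout. His first PfEMP1 estimate can stay as the conservative one.

Because validation is scant, he should verify a plateau with 0, 5 and 10 µg/mL and check RIFIN and STEVOR by immunoblot. Resistant PfEMP1 would escape removal, and other antigens might be lost. The remainder should be relabelled "other antigens", since this assay cannot identify them.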